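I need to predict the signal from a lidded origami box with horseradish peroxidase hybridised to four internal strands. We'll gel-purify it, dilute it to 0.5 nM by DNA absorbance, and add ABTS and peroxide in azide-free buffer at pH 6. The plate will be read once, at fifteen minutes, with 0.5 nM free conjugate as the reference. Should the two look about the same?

Most people would ask first about azide inhibiting the peroxidase, but our buffer has none.

Less obvious is that one concentration refers to an enzyme and the other to its housing. Wherever that is so, empty housings lower the average, and the environment inside may shift the rate of the rest. Equal molarity needn't mean equal colour. Faint boxes might persuade me that capture had failed, while very active ones could run off scale before my only reading.

I can't reason my way to the direction, because labs see both. Open tubes at pH 5, even with four capture strands, can be about fivefold less active with o-phenylenediamine, fall sharply with ABTS, and fare worst with tetramethylbenzidine. Their occupancy is unknown. Closed cages with verified high loading can reach 9–10 times free turnover with ABTS at pH 7.5. Whether closure, loading, pH or something else is responsible is untested, so our lid promises nothing.

I'll withhold a prediction and pilot 0.05, 0.15, 0.5, 2.5, 5, 10 and 20 nM boxes, reading continuously in our own mixture. The reference will get origami that can't capture enzyme, and boxes lacking capture strands will go through loading and the gel to show any carryover. From blank-corrected initial slopes across independent loadings, I'll calculate r, the rate per mole of boxes divided by that of conjugate. Then I'll use 0.5/r nM and confirm that the fifteen-minute colour is readable.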